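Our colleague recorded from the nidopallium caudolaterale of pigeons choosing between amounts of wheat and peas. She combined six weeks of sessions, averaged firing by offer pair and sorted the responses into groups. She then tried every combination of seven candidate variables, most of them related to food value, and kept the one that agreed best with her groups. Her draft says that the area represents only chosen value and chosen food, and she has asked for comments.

Taking the best-scoring combination is the natural first move, but it does not justify the word "only". Correlated value variables have neighbouring cluster centres, and six weeks of changing preferences probably blur the boundaries. Adjusted mutual information (AMI), the appropriate agreement score, also corrects for chance in a way that can penalise a real additional variable. Two winners could therefore conceal roughly twice as many, though this ratio is poorly established.

She should first check that her groups are tighter than category-free data would produce, and re-pool sessions by similar preference. Using centred, unit-length, mirrored responses, she should compute AMI between spherical k-means clusters and nearest-variable assignments across all cluster counts and subsets. The paper should show the winner at each subset size and its jackknife stability.

Most importantly, the number needs its own evidence. She can build a regression model stepwise, stopping when another variable explains less than a further 5% of responses. Running her pipeline on realistic synthetic neurons with known tuning would show how much it overlooks.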